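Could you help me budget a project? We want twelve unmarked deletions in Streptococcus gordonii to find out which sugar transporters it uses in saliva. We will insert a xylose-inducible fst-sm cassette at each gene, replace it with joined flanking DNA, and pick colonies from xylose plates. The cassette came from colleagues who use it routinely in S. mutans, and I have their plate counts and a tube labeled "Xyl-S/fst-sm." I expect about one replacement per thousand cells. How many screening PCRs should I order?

Hold the order until you know which repressor allele is in that tube. XylR(A7S) and XylR(A7T) perform alike in S. mutans, so your colleagues' counts cannot distinguish them. In S. gordonii, A7T suppresses colony formation about a thousandfold, while A7S does essentially nothing. That guidance rests on one strain, so check yours.

Sequence the repressor, promoter, ribosome binding site, and fst-sm. Obtain A7T if you lack it, and compare it with your version at the first target gene. Plate dilutions of several clones with and without 1% xylose, and calculate R as uninduced CFU/mL divided by induced CFU/mL. Look for at least 1,000 with normal uninduced growth. Repeat at every locus, since any site may fail completely.

For replacement frequency f, the correct fraction is about p = f/(f + 1/R). A 95% chance of a hit requires ln(0.05)/ln(1 − p) colonies. At your frequency, budget five PCRs per deletion if R is 1,000. At R = 1.2 you would need about 2,500, so change the variant instead.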